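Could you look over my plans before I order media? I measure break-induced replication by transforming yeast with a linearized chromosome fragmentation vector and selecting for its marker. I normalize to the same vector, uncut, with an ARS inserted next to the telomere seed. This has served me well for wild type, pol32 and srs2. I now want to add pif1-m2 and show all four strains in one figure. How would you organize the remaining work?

Change your circular control before you add this strain. An ARS-containing vector that retains a telomere seed can give no transformants in pif1-m2, even though it works in your other three genotypes and needs no repair. The likely reason is that Pif1 acts on telomeric DNA, so the repeats may interfere with establishing or maintaining the plasmid. Zero control colonies leave efficiency undefined, while a reduced count inflates it and could conceal a real defect.

1. Choose a CEN/ARS plasmid with your selection marker and no telomeric sequence.
2. Pilot it beside your present circle in every strain. Plate the entire pif1-m2 transformation with the old circle undiluted, but do not rely on heavy plating to fix it. Set the other dilutions from the pilot, since the new plasmid may give more colonies even in wild type.
3. Read the raw counts first. Failure of both circles points to competence or selection. Failure of just the old circle, in just pif1-m2, points to an incompatibility and says nothing about repair.
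4. For the assay, divide each competent preparation and transform one portion with 100 ng of linearized vector and another with 100 ng of the seed-free plasmid.
5. Calculate efficiency as (linear-vector colonies ÷ fraction plated) ÷ (seed-free colonies ÷ fraction plated).
6. Run all four strains this way in at least three independent experiments, and express each mutant relative to the newly measured wild type.

Please keep your earlier values out of that figure. A control that transforms better lowers every ratio, so mixing controls would create differences unrelated to repair. Some repair may persist in pif1-m2, probably because a little protein still reaches the nucleus.

The failure has been described for only one vector in S288C, and its mechanism was not tested. To establish that the seed is responsible, try your own backbone without it.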